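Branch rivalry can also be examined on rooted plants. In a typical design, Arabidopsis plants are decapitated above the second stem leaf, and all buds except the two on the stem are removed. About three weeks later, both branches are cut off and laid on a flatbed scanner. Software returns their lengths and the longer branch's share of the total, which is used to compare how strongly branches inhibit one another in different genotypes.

Taken at face value, the scans can place a strongly competing genotype among the weakest. If one branch suppresses the other, finishes elongating, and is then caught up, its share can slide from above 0.9 to nearly 0.5. No improvement in scanning precision will recover that order of events.

Photograph the attached branches daily beside a scale. For each plant, put upper branch length on one axis and lower branch length on the other, and trace the points chronologically. Concurrent growth follows the diagonal, lasting dominance stays near an axis, and successive growth makes an elbow from an axis toward the diagonal. Compare the proportions of these shapes among genotypes. Two long branches indicate weak competition only when they grew concurrently.

For elbowed traces, check whether the second branch started as the first slowed, and graph the longer branch's share against time. Its value before the leader stops is a useful supplement, although it is not a validated correction. This behaviour is known from explants of certain lines, so the traces must establish how often it occurs in rooted plants.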